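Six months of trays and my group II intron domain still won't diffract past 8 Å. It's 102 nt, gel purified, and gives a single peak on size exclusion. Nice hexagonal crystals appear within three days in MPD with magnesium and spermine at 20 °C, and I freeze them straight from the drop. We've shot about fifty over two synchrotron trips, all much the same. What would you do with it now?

I'd redesign the construct. Fifty similar crystals at 8 Å most likely means a poorly ordered lattice, and RNA helices readily stack into handsome hexagonal crystals with weak side contacts.

First, though, shoot a few at room temperature in a capillary or sleeve, since all yours have been frozen. If they're much better, freezing is the problem, so step the MPD up to 25 to 30% and use smaller crystals. If they're still at 8 Å, make six to ten variants, leaving the core alone:

- Replace dispensable loops with GAAA or UUCG tetraloops, and trim flexible tails. SHAPE or in-line probing will suggest what is floppy and whether the fold survives, but a terminal residue that looks unpaired can still be needed. If a trim changes the fold, add residues back one at a time, ideally comparing 1D imino NMR spectra with the parent's for new or missing peaks.
- Vary a peripheral helix by one to three base pairs. Each rotates the end by about 33°, giving new packing options.
- Add a GAAA tetraloop and its receptor on separate peripheral stems to encourage crystal contacts.
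- If these are run-off transcripts, make the ends uniform with flanking ribozymes. Preparative gels rarely remove n+1 at this length, and size exclusion won't see it.

Check each on a native gel with magnesium, since one size exclusion peak can hide several conformers. Screen broadly at around 5 mg/mL, at 4 and 20 °C, including PEG and high salt conditions. You want a new crystal form, so test diffraction early, even on ugly crystals.

Meanwhile, try dehydrating your existing crystals by raising the MPD in 5% steps to 45 or 50% over a day or two, keeping magnesium and spermine constant. That's their best chance of a large improvement. Soaking in about 1 mM cobalt hexammine is also cheap to try, and the iridium version can later provide phases.

If the variants fail, graft on a U1A binding loop or the hairpin recognised by Fab BL3-6 and cocrystallise. Either protein gives you fresh packing surfaces and a molecular replacement model.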